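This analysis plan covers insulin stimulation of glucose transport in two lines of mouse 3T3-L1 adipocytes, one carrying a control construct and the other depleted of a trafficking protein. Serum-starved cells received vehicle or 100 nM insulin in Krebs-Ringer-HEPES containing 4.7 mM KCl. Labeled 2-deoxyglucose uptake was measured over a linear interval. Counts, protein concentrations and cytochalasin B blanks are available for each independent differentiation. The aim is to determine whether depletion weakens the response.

**Suitability of the conditions.** A few millimolar potassium can obscure insulin stimulation when an assay relies on the endogenous receptor of Xenopus oocytes. Such experiments call for treatment and uptake in isotonic K⁺-free medium. The present measurements come from mouse adipocytes, which respond strongly to insulin at physiological potassium. The data will therefore be analyzed as collected, and no additional buffer condition is needed.

**Calculation.** Counts will be converted to uptake per milligram of protein per minute, and the corresponding cytochalasin B blank will be subtracted. Replicate wells will be averaged to give one basal value and one stimulated value for each line in each differentiation.

**Inference.** Log uptake will be modeled with line, insulin and their interaction as factors, and differentiation as a block. The interaction will test whether depletion changes fold stimulation. Basal rates and absolute increases will also be shown with confidence intervals, so that a raised baseline is not mistaken for a lost response. A reduction in both measures will be read as weaker insulin stimulation in the depleted line.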